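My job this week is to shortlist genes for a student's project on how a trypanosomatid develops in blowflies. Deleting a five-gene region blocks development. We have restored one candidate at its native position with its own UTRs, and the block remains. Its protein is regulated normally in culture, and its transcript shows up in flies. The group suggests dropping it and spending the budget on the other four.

Trypanosomatids control protein levels largely after transcription, so this construct could work in culture yet give only RNA in flies. I could be discarding our best candidate.

Before ranking it, I will immunostain gut-derived cells beside wild type and an intact whole-locus add-back, using the deletion for background and matching stages by morphology. If its protein matches a rescuing whole-locus line in timing, location and amount, the gene alone is insufficient here. If protein is absent, the candidate stays listed. Should cells never reach the expressing stage, that absence could be either the block's cause or its result.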